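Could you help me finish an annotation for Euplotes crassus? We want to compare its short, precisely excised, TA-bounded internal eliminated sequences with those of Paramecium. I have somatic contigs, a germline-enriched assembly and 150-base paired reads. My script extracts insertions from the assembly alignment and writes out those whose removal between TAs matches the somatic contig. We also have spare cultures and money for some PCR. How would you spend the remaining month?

Make your script save what it rejects, and try explaining each reject with two deletions. Elements just a few retained bases apart align as one block. Your single cut takes out the retained bases too, so both elements disappear from the annotation.

In week one, map the germline reads to the somatic contigs and find internal positions where alignments end unusually often, without requiring TA. Wherever you lack a call, fetch the rejected insertion or assemble the region afresh.

In week two, search each somatic junction for two TAs separated by one base or more, up to the distance your aligner handles reliably. Divide the germline segment where those TAs and their spacer recur. Require two TA-bounded pieces that add up to the net insertion and whose removal gives a perfect somatic match. Take the minimum length from your own confident Euplotes calls, and label uncertain divisions.

Spend the last fortnight on validation, since the approach is unbenchmarked and accidental matches are common. Inspect reads covering the spacer and both outer junctions, then amplify and sequence several disputed loci from the spare cultures.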